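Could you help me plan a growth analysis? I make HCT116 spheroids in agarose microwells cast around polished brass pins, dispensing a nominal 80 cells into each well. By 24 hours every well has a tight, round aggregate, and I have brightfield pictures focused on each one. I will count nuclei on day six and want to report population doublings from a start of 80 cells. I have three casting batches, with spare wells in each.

First, image several spare wells per batch from rim to bottom at a defined starting time, and count every cell outside the aggregate. Fluorescent labeling helps.

Withdrawing pins, even polished ones, can roughen agarose so that it catches cells mechanically despite being non-adhesive. A tenth to a half may be stranded, most for days, while the rest form a convincing spheroid. Until the walls prove clear, your seeded number is an upper bound.

Next, count about ten test dispenses from a stirred suspension. The starting number is cells delivered minus cells outside the aggregate, and dividing it by cells delivered gives the collected fraction. Cross-check by counting nuclei in a few aggregates before much division occurs.

Then calculate doublings as log2(final count / measured starting number). If half were stranded, using 80 would hide a whole doubling.

Report seeded and starting numbers separately, with standard deviation, number of wells and time. The loss range rests on thin evidence, so never use it as a correction. If essentially nothing lies outside your aggregates, use the delivered count.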